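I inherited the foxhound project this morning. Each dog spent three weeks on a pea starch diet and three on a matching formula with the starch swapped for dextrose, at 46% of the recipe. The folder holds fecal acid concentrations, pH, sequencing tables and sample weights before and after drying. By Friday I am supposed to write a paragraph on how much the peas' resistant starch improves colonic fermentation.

Everything rests on the comparison diet, and nearly half of it is sugar. That can give dogs diarrhea, probably osmotically, which could itself raise pH, lower short-chain fatty acids and rearrange the microbiota. If I simply subtract one diet from the other, I may credit peas for the control's illness.

So I need stool scores first, along with food refusals and body weights. Meanwhile, dry sample weight divided by wet weight gives me the dry matter fraction, which will expose watery feces. I'll divide the acid concentrations by that fraction too, although doing so can't make a sick dog a valid reference.

If the control caused diarrhea, I would want to compare tolerated diets only, where even quadrupling a small resistant starch content may leave total acids and microbiota almost unchanged. But I'd have just one diet left. My paragraph would have to say that the effect cannot be determined.

Labs have had mixed results, so I must check these particular dogs. Normal stools would ease my concern. Missing records would leave diarrhea a likely explanation.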